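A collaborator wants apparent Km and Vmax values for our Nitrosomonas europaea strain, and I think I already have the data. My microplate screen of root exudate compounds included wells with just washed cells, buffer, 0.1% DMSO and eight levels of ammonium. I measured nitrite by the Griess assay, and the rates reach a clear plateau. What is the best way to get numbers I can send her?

Remeasure without DMSO and send those values. Even when it leaves growth untouched, 0.1% can cut both parameters by approximately 10% to a third, with the curve still looking fine. Your species seems less sensitive than Nitrosospira multiformis, but reports vary, so check it yourself.

Divide four independent washed cultures between plain buffer and DMSO buffer, and run complete curves together. For each parameter, calculate a 95% interval on the paired log ratios, then exponentiate. Your screening wells count as uninhibited only if both intervals fall within the error she can accept.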